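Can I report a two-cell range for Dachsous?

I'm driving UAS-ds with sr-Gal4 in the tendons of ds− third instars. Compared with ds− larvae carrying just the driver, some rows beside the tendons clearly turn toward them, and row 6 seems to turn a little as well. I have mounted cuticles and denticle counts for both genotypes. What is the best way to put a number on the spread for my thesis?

**Best answer:** Those two genotypes cannot establish it. Weak changes two cells out can also appear in larvae lacking Fat, where Ds–Ft bridges cannot form, so row 6 may have received no signal.

Put the same driver and UAS-ds into ft− animals, and raise ft− driver-only animals alongside them, matching backgrounds. You can't reuse your ds− baseline, because the mutants have different starting patterns.

Score at least five larvae per genotype blind, adding more as their variance requires. For each larva and row, use (anterior − posterior)/total denticles, keeping sideways ones in the total. Then calculate this with a confidence interval across larvae:

(ds− overexpressor − ds− baseline) − (ft− overexpressor − ft− baseline)

Claim two cells only if row 6 retains a shift toward the tendon and row 5 responds too. Check that row 6 tracks row 5, that outlines really place it two cells away, and that adjacent ft− rows aren't clearly repolarised.

This assumes comparable nonspecific effects in both mutants. The limited evidence so far supports a one-cell range without excluding weak relay.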